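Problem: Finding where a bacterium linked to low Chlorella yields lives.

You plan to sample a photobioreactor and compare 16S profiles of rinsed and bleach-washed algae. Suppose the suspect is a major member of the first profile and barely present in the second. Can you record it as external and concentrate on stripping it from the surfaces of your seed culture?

A bacterium can nearly vanish from 16S reads after bleaching and still live inside algal cells, as a chlamydial symbiont of Cladocopium does. Your Chlorella suspect could be similar, or could simply be attached.

Apply taxon-specific fluorescence in situ hybridization to rinsed, unbleached algae, with an antisense control. Count interior and wall signals in orthogonal confocal views of a few dozen positive cells. Clear interior signal shows an intracellular population, while wall-only signal shows attachment in those cells.

Meanwhile, log the suspect as "inside or tightly attached, location unresolved," and image before committing to surface cleaning.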